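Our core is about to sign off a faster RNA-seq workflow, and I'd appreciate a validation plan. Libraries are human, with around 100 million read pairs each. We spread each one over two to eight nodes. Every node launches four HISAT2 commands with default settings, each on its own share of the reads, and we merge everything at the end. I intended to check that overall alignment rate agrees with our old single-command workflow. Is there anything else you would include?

Four commands per node means that you have 8 to 32 independent aligners, each learning splice sites only from its own reads. Those learned sites seem to create alternative placements more often than they settle ties. A process with a small share overlooks some alternatives, so reads that your old workflow called multimapped will come out unique. They count as aligned either way, which is why your proposed check would pass. Expect that rate to rise by under 0.1 percentage point.

Start by recording the process count for every run. Then pick a representative library and align it with one, 8 and 32 processes, holding the version, index and options fixed.

Base your decision mainly on unique reads and secondary alignments. Express each as 100 × (merged − unsplit) / unsplit. I would anticipate unique reads up a percent or two and secondary alignments down by something like a tenth. Going from 8 to 32 processes will probably less than double the shifts. Hold the sign-off and investigate if they are reversed or far larger.

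Next, pair up unique reads across runs by name and mate, and count those on a different chromosome or at a different position. Somewhat under one percent would be unsurprising. Compare mismatch rates too, as they may creep upward. Please don't describe the extra unique reads as a gain in accuracy.

For production, use a few multithreaded processes, perhaps one per socket on two nodes, and fix that layout for all samples.

My estimates have a narrow basis, and the explanation is an inference. Your depth, read length and annotation could change the sizes. Using `--no-temp-splicesite` with a shared junction list should remove the cause, but that is unverified, so apply it to both split and unsplit runs and compare them before relying on it.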